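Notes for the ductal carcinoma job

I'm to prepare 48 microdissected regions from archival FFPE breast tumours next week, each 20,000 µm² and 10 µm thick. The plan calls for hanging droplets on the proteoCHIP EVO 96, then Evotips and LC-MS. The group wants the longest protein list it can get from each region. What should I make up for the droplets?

My habit would be to add DDM against adsorption. With this tissue and setup, though, it reduces protein and peptide identifications, even at 0.02%, and more is worse. So I need 25 mM TEAB, with no DDM in either buffer or enzyme.

Since findings vary from lab to lab, I'll first put five matched regions with 0.02% DDM and five without through one batch, search them separately, and compare proteins, peptides and our markers. Only a gain beyond the replicate spread would earn DDM a place. Otherwise, all 48 get plain TEAB.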